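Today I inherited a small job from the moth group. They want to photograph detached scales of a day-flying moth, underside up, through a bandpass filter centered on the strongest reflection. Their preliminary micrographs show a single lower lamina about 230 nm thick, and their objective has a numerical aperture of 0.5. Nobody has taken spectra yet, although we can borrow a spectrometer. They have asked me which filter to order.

If I order straight from the thin-film equation, I risk buying a filter that is too blue. In nymphalid butterflies, lamina peaks and troughs show up about 40–80 nm redder than calculated, as though the layer were 20–25 nm thicker. That rests largely on one setup, and results elsewhere are mixed, so for a moth it is a starting estimate that I must test.

First, I will confirm the thickness edge-on. Tilting the stage until the visible face flips from upper to lower at the measurement site keeps me within about 5°. I want at least twelve measurements across three scales, with cover and ground scales treated separately.

Second, I will compute the ideal spectrum, averaged over those thicknesses and the illumination cone. Maxima follow λ = 2nd·cosθ/(m + ½), where n is 1.56, d is thickness, θ is the internal angle and m is an integer. For 230 nm and m = 1, that gives 478 nm, which this objective shortens by about 2.5% to 466 nm.

Third, and most important, I will add 40–80 nm, making my working prediction roughly 505–545 nm. Tidying the geometry cannot substitute for this. Residual tilt hides around 1 nm, and subtracting metal coating pushes the calculation further toward blue. Forcing a match would take an implausible index near 1.75.

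Fourth, I will borrow the spectrometer before we buy anything. With paired sections and spectra covering several thicknesses, I can fit either a wavelength offset or a thickness offset and check it on specimens kept aside. A steady red shift would not worry me, but erratic offsets or a mismatched shape would. Index-matched oil will remove the structural color and reveal any pigment.

Finally, I will tell the group the limits. The correction covers laminae of 90–260 nm at wavelengths of 400–700 nm. It is untested for multilayer or ridge reflectors and does not predict intact wing color. Strong thickness gradients may leave no clear peak to filter.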